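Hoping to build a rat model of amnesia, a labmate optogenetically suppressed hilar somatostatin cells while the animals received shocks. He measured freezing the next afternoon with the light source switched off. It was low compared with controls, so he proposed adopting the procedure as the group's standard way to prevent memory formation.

Adoption is premature, because suppressing those cells again might uncover a memory. He should run two minutes off, three on and two off, with the original light settings and no shocks, in counterbalanced novel and training contexts. Somatostatin suppression can elicit freezing in the former, while other manipulations may succeed only in the latter.

If percent freezing climbs above baseline and reverses in either context, unlike in fluorophore controls and opsin rats shocked without light, a memory formed. The evidence comes from mice and is mixed across labs, so he must check it in rats.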